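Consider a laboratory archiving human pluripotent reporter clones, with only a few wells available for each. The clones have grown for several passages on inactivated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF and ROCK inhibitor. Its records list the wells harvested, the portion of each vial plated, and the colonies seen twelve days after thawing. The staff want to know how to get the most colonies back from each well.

The usual choice is to freeze collagenase clumps because lone cells survive badly, but this considers only one factor in a product.

Suppose a harvested well supplies N units, each forming a colony after thawing with probability p. Plating a fraction f gives an expected count C = fNp. Yield per harvested well is therefore Y = C/f = Np.

If a clump contains k cells, dissociation multiplies N by roughly k, ignoring losses. Single cells win whenever p(single) exceeds p(clump)/k. Uneven cryoprotectant entry may further disadvantage clumps. This plausibly explains why single cells can yield more on these feeders. Added bFGF lowers p(single) here, eroding that advantage.

Accordingly, dissociate with Accutase at 37°C, dilute, strain, count, and centrifuge at 200 × g for five minutes. Freeze one well per vial in DMSO, then recover on fresh mesenchymal feeders without bFGF.

Algebra cannot supply p, and evidence is sparse. Measure Y for both preparations from matched wells, taking C as the triplicate mean of undifferentiated, alkaline phosphatase-positive colonies. Verify karyotype and markers afterward. Other culture systems may rank the preparations differently.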